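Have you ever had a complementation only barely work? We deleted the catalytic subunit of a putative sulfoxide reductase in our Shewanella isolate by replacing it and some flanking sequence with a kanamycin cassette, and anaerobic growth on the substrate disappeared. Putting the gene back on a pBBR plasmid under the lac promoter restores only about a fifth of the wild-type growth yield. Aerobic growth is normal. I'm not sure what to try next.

Weak complementation is common with cassette replacements, and polarity is the likeliest cause. You may have reduced expression of downstream subunits or a chaperone, or clipped a neighboring gene or its ribosome binding site.

Check the deletion boundaries, then compare plasmids carrying the gene alone and the whole operon under its native promoter. Rescue only by the operon would support this, as would reduced downstream transcript by RT-qPCR.

Otherwise, suspect the expression level. Try the native promoter, or titrate IPTG if lacI is present, and confirm that any Tat signal is intact. Put your current plasmid and empty vector into wild type too, to reveal toxicity during anaerobic growth.

The cleanest fallback is a markerless, in-frame deletion, complemented in single copy on the chromosome.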